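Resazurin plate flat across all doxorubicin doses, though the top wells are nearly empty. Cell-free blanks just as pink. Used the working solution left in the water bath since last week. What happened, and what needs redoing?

Your resazurin was almost certainly reduced before it reached the plate. Pink cell-free blanks mean resorufin formed without your cells, and a week in a warm bath makes microbial growth the likeliest cause, with heat, light or medium components also contributing. Look at the leftover solution: if it is already pink, that settles it.

The readout needs repeating, because blank subtraction cannot rescue exhausted dye.

- Discard the working solution and make it fresh, typically 0.15 mg/mL in PBS, filter sterilised. Keep it dark at 4 °C, or freeze aliquots.
- Incubate some with medium alone for two hours. It should stay blue. If it turns pink, test fresh medium and a new stock separately.
- Repeat the treatment, add dye at 10 to 20% of the well volume, and read after one to four hours at about 560 nm excitation and 590 nm emission. Include cell-free wells with the top doxorubicin dose, since the drug fluoresces too.

If the original plate is still in culture and looks clean, you can wash gently and add fresh dye for a rough dose range, but don't report an IC50 from it. The nearly empty top wells suggest the doxorubicin worked, so there is no reason to replace that stock. Next time, warm only that day's aliquot of dye.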